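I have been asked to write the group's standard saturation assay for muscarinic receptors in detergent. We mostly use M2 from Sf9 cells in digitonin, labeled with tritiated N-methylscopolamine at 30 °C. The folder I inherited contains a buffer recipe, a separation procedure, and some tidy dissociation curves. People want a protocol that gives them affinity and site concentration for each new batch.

Most people would multiply the dissociation half-life by five and stop the reaction then, before the receptor could spoil. I cannot rely on that here. Binding in this extract climbs past its equilibrium value, crests at roughly 20 minutes, and sinks for hours, apparently as sites move to lower affinity. A single-exponential dissociation curve gives no warning of this. Stopping early would exaggerate affinity, capacity, or both.

What I need to see is where the decline ends. I will follow specific binding below, near, and above the expected Kd of about 10 nM, sampling often in the first hour and again at 3, 6, 9, 15, and 21 hours. Continuing loss would suggest inactivation, whereas a steady, nonzero level favors redistribution. A fragile subpopulation could also leave a plateau, so if I am unsure, I will see whether a late saturating dose of radioligand restores the lost binding.

I expect no change from 9 to 21 hours, so the protocol will specify 15 hours once every concentration proves flat. Other receptors and preparations will need their own time courses.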